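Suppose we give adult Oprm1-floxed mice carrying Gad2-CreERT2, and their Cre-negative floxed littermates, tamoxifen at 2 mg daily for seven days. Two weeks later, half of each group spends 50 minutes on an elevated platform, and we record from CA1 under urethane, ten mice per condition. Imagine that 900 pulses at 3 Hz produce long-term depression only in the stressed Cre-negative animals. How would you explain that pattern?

I start with the readout, a lasting fall in the evoked CA1 synaptic response. Electrode drift or deepening anaesthesia could mimic that, but neither should select one genotype after stress alone. All groups share urethane and tamoxifen, and the unstressed groups show that this stimulation is insufficient by itself.

Could recombination mislead me? Inducible Cre will probably spare some GABAergic neurons, but surviving receptors would tend to preserve depression. If deletion had failed, or the receptors were irrelevant, I would expect depression in both stressed groups. Deletion in other cells would have to be substantial to explain its loss, which is unlikely with a Gad2 driver induced in adulthood. Checking Oprm1 expression by cell type would confirm this.

I would therefore conclude that acute stress facilitates CA1 long-term depression, and that this requires μ-opioid receptors on GABAergic neurons. Most likely, stress releases endogenous opioids that suppress interneuron GABA release, disinhibiting pyramidal cells enough for 3 Hz stimulation to induce depression. Without those receptors, inhibition persists and the stimulation stays ineffective. Because the deletion reaches GABAergic neurons throughout the brain, placing the effect specifically in CA1 would require a local manipulation.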